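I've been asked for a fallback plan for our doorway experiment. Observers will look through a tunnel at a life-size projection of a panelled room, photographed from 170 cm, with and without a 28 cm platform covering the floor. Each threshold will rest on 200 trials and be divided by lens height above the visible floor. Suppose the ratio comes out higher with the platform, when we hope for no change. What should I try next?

Most people would blame noisy thresholds, but 200 trials apiece should be ample. What strikes me is that one term of the ratio never comes from the observer at all. When an assumed reference stands in for a perceived one, a failed prediction may only mean that the assumption was wrong.

I would be assuming that eye level stays on the vanishing point. In pictured rooms it can lie well off that point and, for unknown reasons, move up when the floor does. Subtracting all 28 cm would then shrink my denominator too much, producing just this disappointment. I might abandon a sound hypothesis.

So my next move is to measure each person's eye height in both scenes, ideally at the end of the original session. I'll keep the viewing arrangement, and average ten placements of a line at apparent eye level, five from each screen edge. Height above that scene's doorway base, times simulated distance over screen distance, gives the new denominator. If subjective scaling holds, the proportional change in width divided by the proportional change in this height should be near one. It may fall short, perhaps because floor texture also signals size. Either way, the subjective and geometric ratios both go in the report.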